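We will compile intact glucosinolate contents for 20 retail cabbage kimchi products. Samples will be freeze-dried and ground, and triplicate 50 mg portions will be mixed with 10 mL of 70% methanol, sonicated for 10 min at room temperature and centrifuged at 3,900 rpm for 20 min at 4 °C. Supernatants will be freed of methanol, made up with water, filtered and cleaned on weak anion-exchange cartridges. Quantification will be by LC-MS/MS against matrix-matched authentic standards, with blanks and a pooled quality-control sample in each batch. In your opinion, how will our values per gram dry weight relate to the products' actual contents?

I'm picturing a glucosinolate molecule that has survived salting and fermentation and is still in the cabbage when the pack is sampled. Freezing and drying immobilize it, and it is not volatile. Grinding leaves it in a small, porous fragment whose membranes have already been damaged by salt, acid and ice.

Then the solvent arrives, at 200 mL per gram. Are ten minutes enough to get out? The molecule is a small, soluble anion with no covalent attachment to the tissue. Even with hindered diffusion, I roughly estimate seconds to a couple of minutes to leave a particle one or two tenths of a millimetre across. Sonication disperses the powder, and solvent contact continues through the twenty-minute spin. The liquid left in the pellet holds only a few percent of the total. A serious shortfall would need coarse pieces or unwetted clumps, which are unlikely in a well-ground 50 mg portion.

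Could it meet active myrosinase on rewetting, since nothing is heated? That would matter if a good fraction were hydrolysed within minutes. However, the enzyme has already spent days or weeks in salty, increasingly acidic tissue, and now finds itself heavily diluted in 70% methanol, which suppresses its activity and precipitates much of the protein. The cold spin removes that material before the molecule returns to water, so I expect little loss there either.

On the cartridge, its sulfate group holds it until elution, and it reaches the detector still intact. The matrix-matched standards account for its ionization, although they will not correct small handling losses if they are added after clean-up.

I expect your values per gram dry weight to be close to the products' actual contents at sampling, perhaps slightly low, and roughly within 10 to 20% for well-quantified compounds. I see no need to lengthen the sonication.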